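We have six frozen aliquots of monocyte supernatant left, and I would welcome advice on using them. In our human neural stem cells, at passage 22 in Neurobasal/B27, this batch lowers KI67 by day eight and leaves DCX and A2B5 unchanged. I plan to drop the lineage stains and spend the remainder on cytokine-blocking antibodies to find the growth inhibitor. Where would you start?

Keep the lineage stains and spend the first aliquots retesting differentiation. Your medium can hide that response while allowing growth inhibition, and by passage 22 the glial response may be lost altogether. Recover a vial below passage 10 and split it between KnockOut DMEM/F-12 and Neurobasal, each with 2% B27. Treat for eight days with 5%, 12.5% and 25% supernatant, including matched cell-free medium and a positive differentiation control. This behaviour is not established across lines, so let that comparison decide which readouts your blocking experiment needs.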